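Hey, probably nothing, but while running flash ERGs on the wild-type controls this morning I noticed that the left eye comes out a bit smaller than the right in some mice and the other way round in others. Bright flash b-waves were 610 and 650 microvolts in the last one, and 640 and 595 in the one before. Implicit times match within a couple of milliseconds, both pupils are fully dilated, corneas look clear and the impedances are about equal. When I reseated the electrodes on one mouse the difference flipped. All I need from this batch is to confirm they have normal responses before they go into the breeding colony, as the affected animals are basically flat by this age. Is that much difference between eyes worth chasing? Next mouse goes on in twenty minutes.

No, that isn't worth chasing, so go ahead with the next mouse. Your two examples differ by about 6 to 7%, and differences of 10 to 15% between eyes are routine in normal animals. The larger side varies between mice, the implicit times match, and reseating flipped the difference, all of which points to small variations in where the electrode sits and how much fluid is under it.

Bright flash b-waves of around 600 microvolts with normal timing are healthy responses, and nowhere near the flat traces of your affected animals. The mice you have already recorded don't need repeating.

For the rest, centre the electrodes, use a similar small drop of gel or saline on each eye, and keep the mouse warm. Note both amplitudes and pass any animal with clear a- and b-waves in your usual range. I would only stop if one eye were roughly 25 to 30% smaller or clearly delayed. In that case, rewet and reseat it, then repeat the flash after a minute or two of recovery. If it stays low, swap the electrodes between eyes to see whether the problem follows the electrode or the eye.

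Since these are going into the breeding colony, remember that a normal ERG won't exclude carriers of a recessive mutation, so use the genotyping if that matters for your crosses.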